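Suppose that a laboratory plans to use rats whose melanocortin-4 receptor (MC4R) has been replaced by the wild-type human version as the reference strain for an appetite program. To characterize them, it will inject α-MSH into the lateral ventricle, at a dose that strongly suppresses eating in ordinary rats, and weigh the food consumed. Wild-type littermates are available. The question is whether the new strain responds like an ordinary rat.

Test the animal's own agonist at two doses: a low one that still works in littermates, and one five times higher. A single strong dose can make a less sensitive humanized line look normal, even when the agonist is the natural one. This happens in male mice homozygous for tagged human MC4R. Whether it extends to rats is unknown, so the strain needs its own test.

First titrate α-MSH in wild-type rats to find a dose that gives clear but partial suppression. Then give both genotypes vehicle, that dose and the fivefold dose. Divide each rat's intake by its intake over the same hours the previous day. Test the genotype-by-dose interaction, since significance in one genotype alone does not establish a difference.

The choice of low dose matters most. Raise it if littermates fail to respond, and reduce it if both genotypes respond maximally throughout. If the knock-ins fall short only at the low dose, conclude that they are less sensitive. If the submaximal responses match, accept the strain as normally sensitive to α-MSH.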